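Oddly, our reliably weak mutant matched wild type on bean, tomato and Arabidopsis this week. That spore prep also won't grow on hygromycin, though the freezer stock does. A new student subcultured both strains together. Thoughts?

Your prep is almost certainly wild type, probably swapped or carried over during that subculture. This would explain both the full virulence on three hosts and the missing hygromycin resistance. No growth at all points to a swap or near complete takeover, because a mixture should still give some resistant colonies. Fortunately, the freezer stock looks sound.

To confirm, run PCR on the suspect prep, this week's wild type and the freezer stocks of both, using one primer pair inside the deleted region and another across a cassette junction. A gene band alone in the suspect prep means wild type, while both bands mean mixed material. Plate this week's "wild type" on hygromycin too, with plain medium alongside. If it grows, the labels were probably exchanged, and it should also have given weak lesions. If both cultures were fully virulent, wild type most likely ended up on both plates.

The less likely explanation is that the mutant is a heterokaryon whose remaining wild type nuclei took over without selection. Suspect this if the mutant freezer stock also gives the gene band. In that case, take it through two or three rounds of single spore isolation on hygromycin and genotype it again before refreezing.

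Meanwhile, restart both strains from the freezer today, with the mutant on hygromycin. Grow both on the same medium without antibiotic for spore production, so the comparison stays fair, and repeat on your quickest host first. Exclude this week's comparisons, record why, and check whether anything else was inoculated or frozen from those plates. Discard them once you have the PCR result.

It's an easy slip, and worth treating as a lesson in routine. Show the student how to label plates beforehand, keep only one strain open at a time and change tools between strains. Spotting every spore prep on hygromycin on inoculation day will then flag most swaps before you score the lesions.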